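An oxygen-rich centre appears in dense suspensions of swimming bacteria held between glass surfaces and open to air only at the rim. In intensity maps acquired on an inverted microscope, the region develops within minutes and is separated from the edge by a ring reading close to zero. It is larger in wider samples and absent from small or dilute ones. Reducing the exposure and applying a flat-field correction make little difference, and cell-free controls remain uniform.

The centre is almost certainly anoxic and misreported. Oxygen entering at the rim cannot cross a zero-oxygen ring and accumulate beyond it, and wide, dense samples are exactly those that run out. With a quenched probe, anything that dims the centre relative to the ring reads as oxygen.

Assuming the dye is in the suspension, my first suspect is that oxygen-starved cells stop swimming and settle, forming a scattering layer between the objective and the dye. They could also reduce its brightness through binding, uptake or chemical change, which separating dye from cells would fix. Next is aerotaxis: bacteria gather in a band whose scattering or bound dye adds signal, making the interior look oxygenated by comparison. Ratioing against an oxygen-insensitive dye in the same carrier helps there. None of these would appear in cell-free controls.

To distinguish them, look at raw intensity over time alongside bright-field images. Dimming that tracks a dense core of immotile cells on the bottom glass points to settling. Fading without that layer suggests a change in the probe, while a centre that plateaus as a dense band brightens suggests aerotaxis. Then flush nitrogen around the rim. A centre that still reads oxygen-rich confirms the artefact.

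In existing data, outline the core from bright-field in every frame, since it can change size, and mask it as inferred anoxic. Well-mixed density standards lack the settled layer, so won't reliably correct it. Convert only the motile shell, and treat that profile cautiously if the ring supplied your zero.

To measure the centre directly, immobilise the dye in a thin film on the bottom glass, ideally under black silicone to block scattered light, and calibrate under air and nitrogen. Lifetime imaging is the fallback.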